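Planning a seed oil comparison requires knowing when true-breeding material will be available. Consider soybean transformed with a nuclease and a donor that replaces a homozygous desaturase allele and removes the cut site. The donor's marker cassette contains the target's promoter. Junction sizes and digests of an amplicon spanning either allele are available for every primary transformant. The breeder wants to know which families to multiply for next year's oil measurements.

Breeders usually multiply half-digestible plants with correct junctions, but these may yield no replacement line to measure. Recombined donor integrated elsewhere can supply the junction, while changes outside the germline supply partial resistance. Build the schedule around fully resistant plants with any junction, including oversized ones, which can reflect one-sided targeting. Loss of both sites probably signals the strong, early cutting that favours inheritance. This ranking has limited support, and end joining alone also destroys sites. Before booking plots, genotype about twelve selfed offspring per candidate and multiply only verified replacement homozygotes.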